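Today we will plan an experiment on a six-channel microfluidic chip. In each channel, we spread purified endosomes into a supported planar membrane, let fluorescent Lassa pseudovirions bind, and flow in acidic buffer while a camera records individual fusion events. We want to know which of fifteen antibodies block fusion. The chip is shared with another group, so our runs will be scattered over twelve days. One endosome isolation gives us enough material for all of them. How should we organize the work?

Keep the endosomes at 4 °C, and tell whoever isolates them, before they start, that nothing goes in the freezer. Your instinct will be to put one aliquot per chip at −80 °C. But thawed endosomes can form malformed membranes that dock particles normally and no longer support fusion. That looks just like a successful antibody. The vesicles have to spread into a working bilayer, and freezing may disturb that assembly, although the mechanism is unknown. A control can reveal the damage, but it cannot give you your material back.

Second, finish within two weeks, forming membranes from the refrigerated stock as you need them. Expect to lose about a quarter of the fusion permissiveness over that time. Longer projects and biological replicates need new isolations.

Third, take a baseline while the stock is fresh. Check that the membrane looks smooth, and calculate efficiency as fused particles divided by docked particles.

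Fourth, reserve a vehicle channel in every session and repeat both checks. Never pass a membrane on docking alone. If particles bind in that channel but hardly fuse, inspect the membrane and ask whether the tube froze accidentally.

Fifth, calculate inhibition as 1 − (treated efficiency / control efficiency), using the control from the same day and preparation. Against the fresh baseline, a useless antibody on your last chip could look roughly 25% inhibitory.

Sixth, let the current control set your particle counts. If efficiency falls by a quarter, you need a third more docked particles for the same number of fusion events. Do not assume a linear decline, and replace the stock if losses become much larger.

The evidence behind these figures is limited, so use them for planning and never as correction factors. If you must freeze, first compare a small thawed portion with unfrozen material from the same isolation, checking both appearance and fusion.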